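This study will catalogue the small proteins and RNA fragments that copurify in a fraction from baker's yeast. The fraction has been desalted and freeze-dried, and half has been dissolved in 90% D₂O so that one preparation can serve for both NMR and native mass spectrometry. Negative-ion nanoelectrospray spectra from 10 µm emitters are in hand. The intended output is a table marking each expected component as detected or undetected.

No protein will be scored as missing from the existing spectra alone. Deuterated water can suppress protein anions almost completely, apparently through sodium attachment, which would skew the catalogue toward RNA and exceptionally acidic proteins.

The primary comparison will be with reserved material dissolved in H₂O. We will also prepare 10, 25, 50 and 90% D₂O aliquots, holding concentration and emitter size constant. Every condition will be replicated, with both polarities acquired from one emitter at unchanged tuning.

For each component and polarity, we will compute L = (signal-to-noise in H₂O)/(signal-to-noise in D₂O), using the strongest peak. Vanished peaks will yield lower bounds. We will assign solvent suppression when L is much greater in negative mode and sodium adduct counts rise with D₂O content.

Affected samples will be reacquired with approximately 1 µm emitters, then with ammonium acetate, and lastly with in-source activation, which can dissociate assemblies. We anticipate only partial rescue.

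The table will combine both solvents and polarities. Because prior evidence is narrow, susceptibility will be judged per component. Abundances will be measured independently.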